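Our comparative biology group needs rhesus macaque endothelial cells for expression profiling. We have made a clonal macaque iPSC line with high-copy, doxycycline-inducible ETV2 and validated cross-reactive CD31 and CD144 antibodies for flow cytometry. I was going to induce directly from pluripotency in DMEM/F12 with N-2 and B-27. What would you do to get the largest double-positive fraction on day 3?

Leave out the N-2 and B-27, giving only DMEM/F12 and 1 µg/mL doxycycline for three days. Both supplements normally supply insulin, which can make ETV2-induced human cultures less pure. Start from an almost continuous monolayer, plated the previous day at 100,000–300,000 cells/cm². You will lose cells, but you can expand the survivors in endothelial growth medium afterward. The human evidence is itself mixed and may not transfer to macaques, so keep a supplemented well at the same density and let your flow panel decide.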